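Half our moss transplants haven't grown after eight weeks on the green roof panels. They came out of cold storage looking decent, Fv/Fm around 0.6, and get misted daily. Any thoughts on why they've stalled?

My best bet is that they dry out too quickly after misting. Moss only grows while wet, and each rewetting costs it carbon, so a brief daily mist on an exposed roof can leave it running at a loss. An Fv/Fm of 0.6 is a little below the healthy 0.7 to 0.8, and shows that photosystem II was working without telling you whether the shoots could grow.

I'd consider these causes, in order:

- The wet period is too short. If shoots are dry within two hours, soak them at dawn, preferably with rainwater, and add capillary matting to keep them damp through the morning.
- They went from storage into too much sun. Bleached tops above green bases suggest this. Use 50% shade cloth, and give future batches two weeks in moist shade first.
- Contact with the panel is poor. Loose pieces dry quickly and cannot anchor, so press them down and secure them with netting.
- Storage weakened some of them. Suspect this if failures follow batch or storage time, and keep future storage brief.

The quickest clue is to map the failures and feel the panels hourly after misting. Clusters along edges or upper slopes point to drying or exposure, while good and bad pieces side by side point to attachment, storage or species differences.

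To confirm, split ten stalled pieces, leaving half of each on the roof and keeping the rest moist in bright shade at about 15 °C. New tips within three to four weeks in the sheltered halves implicate the roof conditions. If neither half grows, replace that stock, ideally with roof species such as Syntrichia ruralis or Ceratodon purpureus, planted in autumn.

Eight weeks is still early for moss, so keep anything that turns green when wet, and hold off on fertiliser. Photograph it fully wet beside a ruler every fortnight, because swelling is easily mistaken for growth.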